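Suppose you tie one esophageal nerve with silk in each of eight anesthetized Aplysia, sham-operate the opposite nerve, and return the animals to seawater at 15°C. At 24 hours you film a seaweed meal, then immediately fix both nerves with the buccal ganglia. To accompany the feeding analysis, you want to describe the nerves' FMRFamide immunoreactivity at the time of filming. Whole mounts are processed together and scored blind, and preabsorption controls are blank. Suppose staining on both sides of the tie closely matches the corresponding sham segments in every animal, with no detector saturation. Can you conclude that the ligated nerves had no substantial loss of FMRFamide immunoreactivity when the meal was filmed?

Your claim concerns what the nerves contained during the meal, so timing comes first. You fixed them immediately afterward, leaving little opportunity for a depleted nerve to refill. Feeding could release some peptide, but release occurs mainly at terminals and varicosities. For it to conceal an earlier deficit, one meal would have to drain the sham nerve trunks to just the level of the tied ones in all eight animals, which is implausible.

The staining could also hide a difference, but the usual routes are well covered. Joint processing and blind scoring address batch effects and expectation, and the unsaturated detector rules out clipping. Blank preabsorption controls argue against background masquerading as preserved signal. They do not exclude recognition of related RFamide peptides, but a claim about immunoreactivity already allows for that. Whole mounts may miss small differences, whereas you are asking about a substantial one.

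One might expect peptide to accumulate beside a tie that blocks axonal transport, so the close match could make you wonder whether the ligatures were complete. That would matter if you claimed that transport or conduction had stopped. It does not change the observation that immunoreactive material was still there. Nor is persistence surprising, since molluscan axons can survive separation from their cell bodies for much longer than a day in the cold. A general effect of surgery on both nerves would escape the paired comparison, but the sham is the appropriate reference for loss due to the tie.

Yes, you can conclude that the examined segments of the ligated nerves showed no substantial loss of FMRFamide immunoreactivity relative to sham when the meal was filmed. There is little risk that a large loss went unnoticed, so report it alongside the feeding analysis as planned.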